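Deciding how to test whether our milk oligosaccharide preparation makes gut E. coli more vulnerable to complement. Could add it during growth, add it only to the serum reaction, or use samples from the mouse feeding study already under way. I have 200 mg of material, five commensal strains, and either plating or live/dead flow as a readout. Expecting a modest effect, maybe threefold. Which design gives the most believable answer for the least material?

Add it during growth, wash it away, and read out by plating. This tests for a change in the bacteria, whereas mouse samples add too much variation and live/dead flow misses lysed cells.

1. Use M9 glucose as the base medium throughout. LB can leave E. coli far more serum sensitive, and may reflect gut cells less well.
2. Find a serum concentration giving about one log of killing for each strain, so that a threefold shift is measurable. If a strain isn't killed, use the highest concentration and look for reduced growth.
3. Grow 200 µL cultures with 5 mg/mL preparation, no addition, or matched lactose, and harvest at the same growth phase.
4. Compare paired log survival after an hour in active and heat-inactivated serum, on six separate days. Five strains will use about 30 mg.
5. Spend another 30 mg on serum-only addition, which tests for direct effects on complement.

Check the preparation for endotoxin and residual lactose first, and freeze mouse samples for follow-up, remembering that regrowth may erase the cells' gut-adapted state.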